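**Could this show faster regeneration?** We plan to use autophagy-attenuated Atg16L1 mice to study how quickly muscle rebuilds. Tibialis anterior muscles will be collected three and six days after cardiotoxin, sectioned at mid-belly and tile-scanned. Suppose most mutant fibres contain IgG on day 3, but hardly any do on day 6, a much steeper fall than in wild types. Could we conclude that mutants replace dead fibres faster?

**Best answer**

Your starting population is defined by a single label, used outside the circumstances that made it trustworthy. There it may pick up other cells, whose behaviour you then assign to the ones you wanted. A genetic tag for the skin's touch-sensing Merkel cells does this in the mouse mouth, where it can label mostly other cells that also respond to pressure.

In your case, fibres that merely resealed would be credited with dying and being rebuilt. Both the initial loss and the regeneration rate would come out too high.

So no, that fall would not be enough. In this line, fibres over most of the section can take up IgG and internalise dystrophin yet probably survive, although the evidence is limited.

On day 3, separate infiltrated, necrotic fibres from leaky ones, meaning positive fibres with normal size and shape, peripheral nuclei and no surrounding infiltrate. On day 6, stain the corresponding region for embryonic myosin and dystrophin, using non-mouse primary antibodies. Full-sized fibres with peripheral nuclei and sarcolemmal dystrophin point to survival. Credit regeneration only where you find small, centrally nucleated fibres expressing embryonic myosin.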